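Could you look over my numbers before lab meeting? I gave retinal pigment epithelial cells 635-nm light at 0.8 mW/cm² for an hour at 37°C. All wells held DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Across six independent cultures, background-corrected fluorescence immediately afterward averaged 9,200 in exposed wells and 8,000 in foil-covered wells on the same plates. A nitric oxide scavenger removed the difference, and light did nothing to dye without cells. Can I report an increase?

The detail that matters is the 8 mM pyruvate in both your exposed and covered wells. These assays become misleading when moving cells into clear buffer removes or changes their fuel. Having no substrate can hide the light response, and succinate can reverse it. Your cells had pyruvate throughout, so that concern does not apply and the ordinary comparison is right.

Go ahead with the analysis as follows.

1. Average the replicate wells for each treatment within each culture, so that your sample size is six.
2. Calculate 100 × (exposed − sham)/sham for each culture. Your overall means correspond to a 15% rise, which is a reasonable size for these conditions.
3. Plot the paired raw readings, and give the mean change with its 95% confidence interval.
4. Show the scavenger and cell-free controls, since they support attributing the difference to nitric oxide from the cells.

If the interval excludes zero, report that red light increased the intracellular nitric oxide signal, stating the buffer, dose and reading time as usual.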